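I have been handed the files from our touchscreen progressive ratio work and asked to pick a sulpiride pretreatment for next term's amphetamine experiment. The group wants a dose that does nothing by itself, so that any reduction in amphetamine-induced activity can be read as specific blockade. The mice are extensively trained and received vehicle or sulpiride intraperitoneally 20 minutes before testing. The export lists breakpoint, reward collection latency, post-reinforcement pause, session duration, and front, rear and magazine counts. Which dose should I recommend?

A quick choice of the highest dose with normal breakpoint and latencies could label a movement-suppressing treatment as silent. We might then mistake two opposing effects on activity for specific blockade. Spontaneous movement can give way before practised, cued responding does, and collecting a reward is itself practised, so its latency offers me little protection.

I therefore need two predictions. Sulpiride enters the brain poorly, and after only 20 minutes I expect task performance to hold. At the upper doses I still expect activity to drop, perhaps by a quarter or so.

First I will divide each beam count by that session's minutes, since mice that quit later have longer to accumulate counts. I will compare front, rear and magazine rates separately with each mouse's vehicle rates from the same experiment. Vehicle breakpoints can shift between experiments by as much as a drug effect, and lever tasks often show larger suppression, so neither makes a safe reference.

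Next I will look at where any change lies. If breakpoint moves along with activity at the screen end only, I will suspect altered engagement. If every zone drops, I will suspect general motor suppression. If rates drop while breakpoint holds, that dose is active and comes off my shortlist. Should the group want an effect on breakpoint, I would pilot a 40-minute wait before giving more drug.

My recommendation will be a dose whose confidence intervals exclude a meaningful loss in both activity and performance at the delay we will use. There may be none. I will also ask for a check with another D2 antagonist, such as raclopride, with its own vehicle sessions.

The evidence for this ordering is thin, the protective role of training is untested, and lower activity does not prove action in the brain. I must recheck it if we change the dose, delay, training, response effort or drug class.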